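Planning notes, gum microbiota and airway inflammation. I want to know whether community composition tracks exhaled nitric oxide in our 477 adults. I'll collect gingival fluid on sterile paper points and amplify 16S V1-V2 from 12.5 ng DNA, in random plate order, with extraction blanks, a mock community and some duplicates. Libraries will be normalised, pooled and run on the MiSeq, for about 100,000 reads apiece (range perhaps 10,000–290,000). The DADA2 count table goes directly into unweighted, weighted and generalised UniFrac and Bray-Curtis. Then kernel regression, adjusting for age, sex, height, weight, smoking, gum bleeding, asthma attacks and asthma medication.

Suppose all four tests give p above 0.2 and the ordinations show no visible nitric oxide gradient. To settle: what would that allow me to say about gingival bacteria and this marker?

Sequencing depth deserves attention because it spans about 29-fold and the counts are used directly. Deeper samples reveal more rare variants, affecting unweighted UniFrac, while Bray-Curtis on raw counts responds to library size itself. With fixed DNA input, random plate order and normalised libraries, depth is unlikely to track nitric oxide, so it should mainly add noise to those two tests.

To explain all four null results, that noise would also have to conceal an association in weighted and generalised UniFrac. Both use proportions, which are well estimated for common taxa even at 10,000 reads. With 477 adults, a substantial compositional gradient is unlikely to be hidden this way, although a faint one among rare taxa could be. Recomputing the distances on a rarefied table would check this cheaply.

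The supported statement is that overall gingival bacterial composition showed no detectable association with exhaled nitric oxide in these adults, after the stated adjustments. A strong community-wide relationship is unlikely. This rests mainly on the regressions, since ordinations display only part of the variation. It does not exclude weak associations, or ones involving individual taxa, total bacterial load or activities such as nitrate reduction.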